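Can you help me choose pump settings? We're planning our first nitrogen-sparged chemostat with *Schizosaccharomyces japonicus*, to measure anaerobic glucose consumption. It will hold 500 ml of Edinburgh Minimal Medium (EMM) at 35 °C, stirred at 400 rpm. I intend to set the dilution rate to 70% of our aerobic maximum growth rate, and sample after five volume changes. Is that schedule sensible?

Both numbers assume that performance seen in other people's equipment will carry over to yours. If it already varies among their setups for unidentified reasons, there's no basis for choosing a safety margin.

Your assumption is that losing oxygen barely slows growth in EMM. That can be true in flasks at 37 °C, without added sterols, but laboratories disagree, and outright failure has been claimed without supporting data. Trouble in a reactor is only a suspicion. Still, if growth can't match dilution, the cells will wash out, and your supposed steady-state sample will come from a dwindling culture.

Run an anaerobic batch in the vessel at 35 °C before starting the pumps, inoculated from an anaerobic EMM preculture. Alongside, grow aerobic and anaerobic flasks of EMM and of yeast extract with supplements (YES), each from a matching preculture. If EMM supports growth only in air while anaerobic YES grows, repeat the batch with YES or buffered, supplemented yeast nitrogen base, the tested alternatives. Fit the natural logarithm of optical density against time during exponential growth, set the dilution rate to 70% of that slope, and calculate your sampling time from it.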